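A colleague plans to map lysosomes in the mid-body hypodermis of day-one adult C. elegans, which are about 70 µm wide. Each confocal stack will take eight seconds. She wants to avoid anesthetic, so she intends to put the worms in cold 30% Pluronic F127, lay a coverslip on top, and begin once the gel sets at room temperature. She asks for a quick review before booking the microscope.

Simple embedding is the usual choice because the gel looks solid, but adults keep crawling in it. Expect roughly 100 µm of mid-body movement in five seconds, enough to blur lysosomes and misalign slices. Gentle compression with 40 µm spacers still leaves about 25 µm.

She should flatten the worms in gel with 30 µm spacers, which reduces this to 1–2 µm, although the nose keeps swinging. She should suspend 30 µm polystyrene beads in 30% w/v F127 at 4°C, put the worms in 10 µL of buffer on a slide, and apply the suspension around the drop and on a coverslip. Within two minutes, she must press the coverslip evenly onto a single bead layer, then let the gel set.

Results differ between labs, so she should record short time-lapses with and without compression and compare eight seconds of movement with her smallest lysosomes. I recommend booking the microscope with this change, imaging for about ten minutes per mount, and then releasing the worms in buffer.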